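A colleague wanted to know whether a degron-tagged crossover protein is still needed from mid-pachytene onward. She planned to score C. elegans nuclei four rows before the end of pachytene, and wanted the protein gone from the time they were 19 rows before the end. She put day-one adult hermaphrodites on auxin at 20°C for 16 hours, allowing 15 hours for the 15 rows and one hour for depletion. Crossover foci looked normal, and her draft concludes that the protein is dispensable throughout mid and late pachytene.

Repeat the experiment with about 24 hours on auxin before drawing that conclusion. Her schedule assumes one row per hour, but nuclei slow as prophase proceeds. They cover about 1.2 rows per hour leaving the transition zone, 0.79 from 20 rows before the end of pachytene, and 0.57 over the last 12 rows.

To set the exposure, count back from where the rows narrow to two nuclei, split the path by region, and add up rows divided by local rate. Rows 19 to 12 take 7 ÷ 0.79, or about 9 hours. Rows 12 to 4 take 8 ÷ 0.57, or about 14 hours. The depletion lag brings the total to 24.

Working backward shows what she actually tested. Of her 15 effective hours, 14 were spent in late pachytene, so the scored nuclei lost the protein near row 13. They crossed almost all of mid-pachytene with it still present.

She should also count pachytene rows in age-matched gonads at both auxin onset and dissection, because the region lengthens by roughly 20 rows a day in young adults. She should use those counts to assign stages and report the starting position as a fraction of each length.

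The rates rest on small samples tracked without auxin, and the last few rows are extrapolated, so a local check is worthwhile. In worms carrying Dendra2-tagged histone H2B, she can photoconvert about three rows at the starting position with 405 nm light, recover the animals under her experimental conditions, and image about 10 hours later. The rate is the displacement of the red band's center divided by elapsed time. She needs at least five gonads per region, with biological replicates, and should measure this long path in segments. If that is impractical, she can bracket the estimate with exposures of 21, 24 and 27 hours.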